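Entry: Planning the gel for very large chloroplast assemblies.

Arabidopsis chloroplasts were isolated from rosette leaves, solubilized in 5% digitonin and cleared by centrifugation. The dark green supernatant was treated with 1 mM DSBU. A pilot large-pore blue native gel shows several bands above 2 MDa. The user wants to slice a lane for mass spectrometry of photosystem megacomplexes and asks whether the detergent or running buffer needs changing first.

Action: Keep the digitonin and the ordinary blue native buffers.

Reason: A change is needed when intact chloroplasts receive DSBU before they receive detergent. Such chloroplasts largely resist digitonin, and dodecyl maltoside releases little above 2 MDa from them. They call for extraction in 1% SDS and a Coomassie-free gel with 0.1% SDS in the cathode buffer, with the covalent links holding the assemblies together.

In this preparation, DSBU was added to the cleared supernatant. The complexes were already in solution, so the cross-linker could not have hindered their extraction. SDS would recover nothing extra and could strip away subunits that escaped linking.

Procedure: Add Coomassie to the sample as usual, and run the large-pore gradient gel in the cold with the normal blue cathode buffer. Cut the lane into equal slices, digest them and plot the iBAQ intensity of each protein along the lane. Confirm that known photosystem subunits peak together. Look for interprotein cross-links to support any new partner, remembering that an undetected link does not rule out an interaction.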